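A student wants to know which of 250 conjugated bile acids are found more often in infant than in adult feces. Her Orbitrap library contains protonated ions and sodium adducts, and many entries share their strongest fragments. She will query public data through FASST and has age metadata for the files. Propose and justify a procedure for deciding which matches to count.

Model answer: The search achieves its speed by working with an incomplete representation of each item. Items that share their most conspicuous features can then seem identical, probably because the features separating them are no longer examined.

The incomplete items here are the indexed spectra, and the conspicuous features are the shared bile acid fragments. Accepting FASST's scores would overcount, perhaps severely. Since the excess need not be equal across compounds or age groups, it could create an apparent age difference or bury a real one. Inspecting some mirror plots might expose the problem, but would leave the other hits uncorrected.

She should use the reported cosine solely to gather candidates, and count a match only after rescoring its raw spectrum. Every original scan is retrieved by its identifier, and unavailable scans are set aside. The cosine is recomputed without peak filtering, with one-to-one pairing within 0.02 Da and all peaks contributing to the denominator. A score above 0.7 with three matched ions is a suitable starting requirement, although sodium adducts offering only two ions need manual review. She should tabulate survival for each query, and bring in the age metadata last.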